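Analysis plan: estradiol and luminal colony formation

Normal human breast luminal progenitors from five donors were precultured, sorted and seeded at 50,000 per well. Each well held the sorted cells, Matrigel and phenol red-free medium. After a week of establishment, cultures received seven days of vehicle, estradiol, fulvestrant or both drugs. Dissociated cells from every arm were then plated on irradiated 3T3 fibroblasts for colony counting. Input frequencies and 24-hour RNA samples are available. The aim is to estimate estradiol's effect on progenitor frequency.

Compare estradiol directly with vehicle within each donor, using colonies per epithelial cell plated. Fibroblasts can mask estradiol when they share the treatment gel and raise baseline frequency. Here they enter only at the readout, equally for all arms, so the ordinary paired analysis stands.

Report the geometric mean ratio and its confidence interval. Because findings vary between laboratories, verify that vehicle stays near input and fulvestrant removes any gain. Assess PGR, GREB1, H19 and ESR1 jointly. PGR induction is usual, but unchanged PGR and TFF1 alone will not justify exclusion.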